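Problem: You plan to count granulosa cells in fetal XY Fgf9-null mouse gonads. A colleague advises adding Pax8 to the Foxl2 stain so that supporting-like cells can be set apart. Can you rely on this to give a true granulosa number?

No. Co-staining flags ambiguous cells, but the faintest supporting-like cells can be missed, and other cell types express Pax8. Supporting-like cells expand and gain Foxl2 in XY Znrf3-null C57BL/6J gonads, although this is not established for your mutant.

Run Foxl2/Pax8/Sox9 RNAscope on a few mutants and matched controls. Count the presumed granulosa cells with any Pax8 above negative-control background, however weak, and label your counts marker-defined. If those cells cannot change your conclusion, keep the Foxl2 count. If they can, try co-staining all samples and reporting the two groups separately.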